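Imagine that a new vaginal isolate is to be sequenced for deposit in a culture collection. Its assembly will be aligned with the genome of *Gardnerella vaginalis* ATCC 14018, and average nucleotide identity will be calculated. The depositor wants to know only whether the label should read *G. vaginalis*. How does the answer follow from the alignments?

Secretion data reflect one strain's working pathways. Thus ATCC 14018, which yields no detectable formate in anaerobic broth, cannot speak metabolically for producers such as UPII 315-A.

This question, however, concerns only a name, and the type strain anchors that name whatever it secretes. Diverging lineages accumulate substitutions throughout their genomes, so for n aligned fragments of equal length:

ANI = (sum of fragment percentage identities) / n.

Any single gene contributes negligibly. Keep ATCC 14018 as the reference, and assign the name if identity exceeds the conventional 95–96% boundary with good alignment coverage.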